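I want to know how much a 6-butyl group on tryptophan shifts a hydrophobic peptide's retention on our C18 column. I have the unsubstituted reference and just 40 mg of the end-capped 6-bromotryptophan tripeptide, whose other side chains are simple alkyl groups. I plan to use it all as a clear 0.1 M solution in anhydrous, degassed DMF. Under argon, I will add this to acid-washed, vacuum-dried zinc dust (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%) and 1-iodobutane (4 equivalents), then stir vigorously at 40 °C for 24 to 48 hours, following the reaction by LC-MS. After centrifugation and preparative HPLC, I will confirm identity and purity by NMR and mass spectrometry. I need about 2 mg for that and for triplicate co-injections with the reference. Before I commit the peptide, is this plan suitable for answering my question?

You need very little from this reaction. Assuming a molecular weight of around 550 to 600, your 40 mg is roughly 70 µmol, and the butyl product weighs almost the same as the bromide. An isolated yield of about 5% would supply your 2 mg, so the problems that matter are those that could give almost nothing or the wrong compound.

The butylzinc reagent forms in the flask and could be quenched by water or by the peptide's NH groups. Your solvent and zinc are dry, however, and alkylzinc iodides are weak enough bases to tolerate amide and indole NH groups reasonably well. Four equivalents of iodide leave room for losses. With capped ends and alkyl side chains, you have no free acid, amine or thiol to consume reagent or bind palladium. Hydrophobic peptides can aggregate, but yours gives a clear solution at the working concentration, and acid washing and vigorous stirring address the usual causes of sluggish zinc.

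Could you isolate something misleading? Beta-hydride elimination can lead to debromination, which would cost you some yield, but that product is 56 mass units lighter and should elute well before the butyl compound. Rearrangement to a branched butyl group is disfavoured when you start from a primary iodide, and NMR would distinguish it. Butylation on nitrogen is unlikely without a strong base and would also show in the spectrum. These mild conditions give little reason to expect epimerisation. As for the measurement, co-injection exposes both peptides to the same column and gradient, so drift between runs largely cancels, and the added butyl group should give a clearly later peak.

A trial reaction on a few milligrams would be harder to keep dry and stir properly, so it could fail for reasons that would not apply to your full batch. I cannot promise a high yield, but I think you are very likely to clear 5%. The plan suits your question, and I would commit the peptide as you describe.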